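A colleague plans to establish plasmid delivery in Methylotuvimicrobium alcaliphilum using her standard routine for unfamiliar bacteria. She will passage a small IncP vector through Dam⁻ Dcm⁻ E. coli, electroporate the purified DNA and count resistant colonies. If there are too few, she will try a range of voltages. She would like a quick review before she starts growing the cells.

The step to change is the passage through Dam⁻ Dcm⁻ E. coli. Although it helps with many bacteria, it backfires in this one. A plasmid that delivers colonies when taken from ordinary Dam⁺ Dcm⁺ TOP10F delivers none when taken from Dam⁻ Dcm⁻ GM272, and none from C2523, which still has Dam. Her voltage series could thus be blank throughout, with no hint that the trouble lay in the tube of DNA.

She should purify the vector from TOP10F and wash the recipients in autoclaved Milli-Q water. She should then pulse with 1 µg at 1.8 kV in a 1 mm cuvette, allow 12 hours for recovery and plate the whole suspension. A few dozen colonies would be a good outcome.

Her own vector and strain need not behave identically. If she wants to keep her usual host in contention, she should run 1 µg from each source in parallel three times, with a no-DNA control, and favour the one that reliably yields more. I recommend going ahead with TOP10F as the starting source.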